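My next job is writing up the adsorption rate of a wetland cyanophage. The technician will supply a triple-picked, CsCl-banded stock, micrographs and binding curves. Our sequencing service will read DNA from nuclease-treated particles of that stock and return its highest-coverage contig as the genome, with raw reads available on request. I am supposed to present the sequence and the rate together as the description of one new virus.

Only the highest-coverage contig is coming back, so I would never see a second genome. Picking, banding and matching particles can't exclude one. Such persistence is known from a lone cyanophage stock, and how often it occurs is unknown.

I'll request the raw reads, assemble all the clean ones de novo and count complete genomes. Then I'll remap, watching for leftover viral reads and consistently mixed bases. Several genomes would mean specific PCR for each on single-plaque lysates and uninfected cells. Until the reads support one phage, I'll call this the stock's adsorption rate.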